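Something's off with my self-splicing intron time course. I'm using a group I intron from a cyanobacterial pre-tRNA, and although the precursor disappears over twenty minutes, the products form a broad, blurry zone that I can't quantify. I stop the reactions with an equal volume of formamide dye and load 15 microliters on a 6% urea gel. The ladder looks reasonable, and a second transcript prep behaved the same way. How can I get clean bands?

Your products are probably staying partly folded. Group I introns are very stable in magnesium, and an equal volume of ordinary formamide dye may contain too little EDTA to chelate it all. I'd work through these in order:

- Improve the quench. Use two to three volumes of 95% formamide with 25 mM EDTA, ensuring at least twofold EDTA over magnesium. Heat at 90 °C for two minutes and chill. Add the EDTA first, because hot magnesium cleaves RNA. Pre-run the gel and keep it around 50 °C.
- Reduce the load. Fifteen microliters of salty sample can blur bands while the ladder looks fine. Load 3 to 5 microliters into freshly flushed wells, or ethanol precipitate after quenching.
- Check for degradation. If smearing extends downward and worsens with time, use fresh reaction buffer near pH 7 and try less magnesium or a lower temperature.

To distinguish these, split one twenty-minute reaction between your current method, the stronger quench, and the stronger quench plus precipitation. Also run ladder mixed with splicing buffer and treated your usual way. If that blurs, the buffer or quench is responsible.

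If a crowded zone remains, it may contain real products, such as linear, shortened and circular intron. Try an 8% gel, or quantify ligated exons with an exon probe.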